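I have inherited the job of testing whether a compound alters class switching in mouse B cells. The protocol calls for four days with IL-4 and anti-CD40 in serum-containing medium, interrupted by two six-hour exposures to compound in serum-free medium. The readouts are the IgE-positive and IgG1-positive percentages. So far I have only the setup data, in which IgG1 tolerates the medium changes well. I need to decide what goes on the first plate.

IgE switching in these cultures depends partly on glucocorticoids in the serum. IgG1 hardly responds to their brief removal, so the setup data cannot reassure me. With only compound and vehicle wells, I would be testing against an already depressed IgE response.

My main change will be to put corticosterone or dexamethasone into both exposures, keeping the stimuli present. Neither adds protein that could bind the compound. I will begin at 100 ng/mL, but that amount has not been optimized, so I need neighboring doses too.

Each mouse must also contribute unsupplemented wells and wells that always have serum, with the same washes and solvent. I will remove surface-captured IgE with a minute of 0.1% trypsin, stop with cold serum, then fix and stain inside the cells. Dividing the IgE gained with steroid by the IgE lost without serum tells me which dose comes closest to one.

Compound and vehicle will both get that dose. I will keep a pair without steroid as well, since inhibition that disappears there would suggest interference with the hormone's effect.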